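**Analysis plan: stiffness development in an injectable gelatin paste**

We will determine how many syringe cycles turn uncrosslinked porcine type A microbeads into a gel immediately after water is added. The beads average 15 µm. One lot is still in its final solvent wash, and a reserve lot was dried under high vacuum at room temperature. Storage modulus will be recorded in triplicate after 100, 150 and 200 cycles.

The primary analysis will use only the new lot, air-dried for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Pooling lots could overstate the cycles required, because even unheated high vacuum delays the hydration that lets sheared beads bond.

Reserve beads will rest in water for 60 minutes before mixing and will be reported separately. Since evidence for this drying effect is limited, we will also mix reserve samples immediately, matching cycles and trapped air. A deficit that disappears with resting will be attributed to slow hydration.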